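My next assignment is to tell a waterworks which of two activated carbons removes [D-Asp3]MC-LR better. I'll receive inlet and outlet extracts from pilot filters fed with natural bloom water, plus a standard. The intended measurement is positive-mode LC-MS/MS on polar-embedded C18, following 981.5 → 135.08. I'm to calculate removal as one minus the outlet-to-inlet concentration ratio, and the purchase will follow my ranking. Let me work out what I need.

My ratio only describes this congener if both peaks belong to it. Isomers missing a methyl from the Adda backbone overlap it on this column and give the same transition. I can't assume they would cancel out, since I don't know that carbon removes them equally. Their usual levels in water aren't established either.

So I'll inject inlet and outlet extracts with the standard. I want 539.3, 375.2 and 599.4 for identity. Above all, I want to see whether 553.3, 361.2 and 585.3 rise together under the peak beyond the standard's response, which would mean the isomers are present. The outlets may be dilute, so absence only counts with adequate sensitivity.

If I need selectivity, I'll try 539.3 with 375.2 as qualifier. They're weak at low levels and not established for quantitation, so I must validate down to outlet concentrations. I'll also need a [Dha7]MC-LR standard to confirm separation, because it shares 539.3.

If the extracts pass, I'll rank the carbons as planned. If the isomers show up, I'll report removal of summed isomers until a selective transition is validated.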